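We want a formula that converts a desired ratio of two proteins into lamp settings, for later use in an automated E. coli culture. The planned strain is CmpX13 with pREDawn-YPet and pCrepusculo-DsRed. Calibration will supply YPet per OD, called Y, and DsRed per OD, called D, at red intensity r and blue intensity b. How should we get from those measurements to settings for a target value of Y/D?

Most people would write Y = f(r) and D = g(b), then divide. With pREDawn, however, D is lower without red than with it, so D = g(b)h(r,b), where h = 1 without red. The true ratio is f/(gh), and a dark calibration overpredicts it under red, whatever the mechanism.

Simple division requires h = 1 throughout. Inverter-free pREDusk provides that under moderate blue, although red now represses and maximal Y is roughly sevenfold lower. Keep pREDawn only if a triplicate red-by-blue grid shows independence. Otherwise, switch, measure both reporters on that grid, refit, and solve f(r)/g(b) = target.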